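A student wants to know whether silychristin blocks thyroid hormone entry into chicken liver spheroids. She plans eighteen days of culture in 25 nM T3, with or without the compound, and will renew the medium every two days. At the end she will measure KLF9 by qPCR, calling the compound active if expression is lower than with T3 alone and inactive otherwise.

Question 1. Would unchanged or higher KLF9 show that the compound is inactive?

No. Human brain organoids periodically fed high T3 express more of their T3-responsive transcripts after weeks of silychristin, even though they remove less hormone. My preferred guess is that untreated cultures exhaust much of their T3 between feeds. Chicken liver could go either way.

Question 2. What should she add?

She should keep her doses and schedule, include spheroid-free wells, and assay T3 by ELISA or LC-MS/MS 48 hours after the last full change. Subtracting each culture's T3 from the spheroid-free value gives the loss due to tissue. She should measure KLF9 and viability in the same cultures, since dying cells also consume less.

Question 3. How should she judge the outcome?

Reduced loss in healthy spheroids shows activity, although blocked breakdown produces it too. Comparing the balance of 3,3′-T2 and 3′-T1 against an iopanoic acid reference may help separate those actions. If loss falls in healthy spheroids and KLF9 does not, she should abandon her expression rule and score inhibition by T3 loss.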